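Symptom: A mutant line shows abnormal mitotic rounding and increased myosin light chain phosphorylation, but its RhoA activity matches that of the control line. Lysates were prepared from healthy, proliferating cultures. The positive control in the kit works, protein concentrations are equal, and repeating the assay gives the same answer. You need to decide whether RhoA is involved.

RhoA may be elevated only in G2, with cells in other phases diluting the signal. Repeat the assay on both genotypes using asynchronous cultures, a double thymidine block for G1/S, and a G2 block with about 9 µM RO-3306 for 16–20 hours. Confirm comparable enrichment by DNA content. Lyse G2 samples on ice as soon as the block ends, because released lines may reach mitosis at different times. Compare genotypes within each condition. Avoid serum starvation, which depletes the very cells you need to measure.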